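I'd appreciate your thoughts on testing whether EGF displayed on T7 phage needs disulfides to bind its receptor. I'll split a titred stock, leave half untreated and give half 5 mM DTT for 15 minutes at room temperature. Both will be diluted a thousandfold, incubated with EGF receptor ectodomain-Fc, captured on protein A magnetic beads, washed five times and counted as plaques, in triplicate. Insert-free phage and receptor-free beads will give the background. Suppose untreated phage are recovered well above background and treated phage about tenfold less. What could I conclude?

Each plaque represents a phage that survived treatment, bound the receptor, stayed through five washes and infected a bacterium, so a loss at any step could look like lost binding.

The first possible loss is inactivation of T7 by DTT. To explain the result, this would have to destroy about 90% of the infectivity. T7 assembles in the reducing bacterial cytoplasm, and its capsid and tail do not depend on disulfides, so such a loss after 15 minutes in 5 mM DTT is unlikely. EGF, by contrast, has three disulfides holding its binding loops together. Titring both diluted inputs would confirm that the particles survived.

Next, DTT travels with the phage to the disulfide-rich receptor and its Fc. Dilution leaves only 5 µM, which is very unlikely to disable most of the receptor or its capture by protein A during an ordinary incubation.

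After dilution, some reduced EGF could reoxidise, and some may never have been fully reduced. Both would preserve binding, shrinking the difference rather than creating it. Washing and plating losses should then be similar in both arms, while the two background controls account for phage sticking without specific binding.

The tenfold drop therefore supports the conclusion that phage-displayed EGF needs intact disulfides for efficient receptor binding. It does not identify which bonds matter or imply a tenfold change in affinity, and any residual recovery above background need not represent binding by reduced EGF.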